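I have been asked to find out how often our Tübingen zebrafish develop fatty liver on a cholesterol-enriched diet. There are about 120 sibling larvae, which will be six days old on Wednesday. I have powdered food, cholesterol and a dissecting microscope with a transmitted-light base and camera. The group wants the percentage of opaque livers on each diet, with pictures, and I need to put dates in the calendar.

My first thought is to photograph them when feeding ends, while they should be fattest. But the darkness, which comes from lipid droplets scattering light, becomes stronger and more uniform over two days without food. If I score straight away, or wait just one day, I could call a quarter to a third of the responders normal. Doubling the cholesterol would still leave many fed larvae clear. So the calendar has to be built around a 48-hour fast.

I will start on Wednesday, giving half the larvae 4% cholesterol by weight twice daily. Their siblings will get food prepared the same way without the supplement. The following Wednesday, day 13, I will feed at 09:00 and move both groups into clean water at 11:00, carrying over no food. The tanks need a sign so that nobody feeds them on Thursday or Friday morning.

On Friday at 11:00, I will anesthetize and photograph them with the lamp, exposure and white balance locked. I will call each liver opaque or clear, then divide its mean gray value by that of the neighboring muscle. Darker livers will give smaller ratios.

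Could hunger alone fool me? Prolonged starvation can cause steatosis, so I need to see clear livers in the equally fasted controls. I will also stain a subset with Oil Red O to confirm lipid.

The evidence for the exact timing is thin, and our strain may differ. I will keep some larvae from each diet in individual wells, image them at 0, 24 and 48 hours, and adopt the time that best separates the diets. I have no grounds for expecting a longer fast to help.

My figure will say "fasting-associated steatosis after 48 hours without food." I cannot infer lipid type, inflammation or fibrosis from it.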